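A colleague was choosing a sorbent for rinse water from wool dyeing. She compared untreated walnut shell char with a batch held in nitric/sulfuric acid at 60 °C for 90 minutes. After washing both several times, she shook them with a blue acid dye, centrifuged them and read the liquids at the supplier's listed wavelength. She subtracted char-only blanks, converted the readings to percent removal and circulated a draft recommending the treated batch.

The recommendation should wait, because nothing yet shows that a lower reading means less dye. Char oxidized this hard can release soluble material after many washes. That material appears to bind dyes, including anionic ones, and can move their absorption about 35 nm to the red. For a moderately broad band, geometry alone suggests losing around a third of the reading while all the dye stays dissolved. Her blanks remove the released material's own absorbance but cannot undo a change in the dye. The likely error favors the very batch she chose.

The binding is an inference, and it is uncertain whether walnut char and this dye behave this way. She can find out for each char at each working pH.

First, she should repeat the incubation without dye, using the same dose and duration, and centrifuge. A brown extract would raise suspicion.

Second, and most important, she should collect whole spectra of the extract, the test liquid and a dye-only control. Once the extract is subtracted, the test peak must agree with the control in position and shape, within the spread of replicates.

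Third, she should add known amounts of dye to the solid-free extract and compare the corrected spectra with buffer standards. This safeguard rests on reasoning alone, but any difference would point to interference from the extract.

Fourth, if shape and response are preserved, she can report 100 × (C0 − Cf)/C0, taking C0 as the control concentration and Cf as the final concentration.

Finally, if the band has moved, she should withdraw that percentage and the ranking, describe the leaching and shift, and say that this assay cannot measure that batch's uptake. Rereading at the displaced peak would assume that bound and free dye absorb alike. She would need independently validated chromatography with spike recovery, or a more mildly oxidized batch that passes these checks.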